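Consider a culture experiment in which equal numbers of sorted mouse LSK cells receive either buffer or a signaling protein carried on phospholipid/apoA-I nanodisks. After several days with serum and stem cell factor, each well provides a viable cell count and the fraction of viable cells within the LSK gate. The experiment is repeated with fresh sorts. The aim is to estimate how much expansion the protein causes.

Begin with what a well produces. If T is its viable count and f its LSK fraction, its LSK number is N = T × f. Since N can rise while f stays level or falls, both T and N must be reported.

Next, let B be the LSK yield in buffer for a given sort. Adding disks multiplies that yield by a carrier factor C, and loading them multiplies it by a further factor G. The loaded yield is therefore L = B × C × G.

The obvious ratio, L/B, equals C × G. It measures the protein's added effect only if C is one. Under these conditions, however, expect C to exceed one for both total and LSK cells, which makes L/B an overestimate by that same factor.

Outside knowledge cannot supply C. HDL suppresses progenitors chiefly in mutant or fat-fed mice and LDL-stimulated cultures, where it may reverse cholesterol-driven growth. A pathway assay cannot supply it either, because empty disks can expand cells without detectable β-catenin stabilization.

We therefore need a third observation, the empty-disk yield E = B × C. The procedure follows.

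1. Split every sort among buffer, empty disks and loaded disks.
2. Keep C comparable by matching lipid composition, total lipid, apoA-I dose, residual detergent and feeding. Match the whole preparation, since loaded stocks can contain empty particles.
3. Titrate empty disks for the full culture period, because C may depend on dose.
4. Solve within each sort to obtain C = E/B and G = L/E, then repeat using total counts.
5. Use paired comparisons across sorts, since each has its own baseline.

The expectation that C exceeds one rests on a single laboratory's work, and other media, doses or cells may change it. Finally, N counts a surface phenotype, so conclusions about functional stem cells require transplantation.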